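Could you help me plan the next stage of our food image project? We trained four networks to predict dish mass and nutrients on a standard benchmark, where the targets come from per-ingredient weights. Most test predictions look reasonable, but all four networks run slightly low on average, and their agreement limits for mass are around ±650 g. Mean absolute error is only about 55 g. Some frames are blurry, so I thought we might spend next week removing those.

Limits of ±650 g imply a standard deviation near 330 g, six times your mean absolute error. That points to a few enormous residuals, and the shared low bias makes inflated reference weights a good suspect. Leave the blur for later, as removing poor test frames is likely to gain a few percentage points at most.

1. With predictions hidden, list quartiles, standard deviations and extremes for all targets and splits. Watch for servings weighing kilograms.
2. Screen every ingredient against its typical portion, and verify each dish's sum.
3. Examine the flagged photographs. Make only independently supported corrections, then regenerate mass and nutrients. Retain true large dishes, set aside irreparable ones, and keep a change log.
4. Evaluate identical predictions on official and corrected labels. For d = prediction − reference, compute mean(|d|) and mean(d) ± 1.96 × SD(d).
5. Publish both, with counts of edits and exclusions, so readers get comparability as well as a fairer measure of accuracy.

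Afterwards, inspect dishes that all four networks still miss. They may just be hard, so that alone cannot justify deleting them.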